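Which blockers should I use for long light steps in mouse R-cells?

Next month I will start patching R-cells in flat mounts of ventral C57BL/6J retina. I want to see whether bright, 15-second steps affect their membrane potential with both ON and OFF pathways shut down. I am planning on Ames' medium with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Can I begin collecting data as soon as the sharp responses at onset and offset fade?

Those transients can mostly vanish while the OFF pathway is still active. In your mixture, expect R-cells to sit a little below baseline for the entire step, with some bursting afterward. Include 1 μM ACET, which blocks the GluK1 kainate receptors largely responsible and gets rid of most of this signal. You may see array protocols that manage without it, but losing spikes to brief flashes does not mean the voltage is flat.

Results are not uniform across labs, so verify the block on your rig. Record in plain Ames', then L-AP4, then your full mixture, at about 11 to 13.5 log photons/cm²/s. Compare baseline with the lower voltage envelope over the last third of each step, and look just after offset too. Run it again roughly ten minutes later. Should healthy cells be flat at that point, your mixture plus the wait will do.

Otherwise, add ACET, keeping a few cells without it for the same duration to rule out rundown or slow wash-in. Look elsewhere for the source of anything it leaves untouched, and collect your main data in all four drugs.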